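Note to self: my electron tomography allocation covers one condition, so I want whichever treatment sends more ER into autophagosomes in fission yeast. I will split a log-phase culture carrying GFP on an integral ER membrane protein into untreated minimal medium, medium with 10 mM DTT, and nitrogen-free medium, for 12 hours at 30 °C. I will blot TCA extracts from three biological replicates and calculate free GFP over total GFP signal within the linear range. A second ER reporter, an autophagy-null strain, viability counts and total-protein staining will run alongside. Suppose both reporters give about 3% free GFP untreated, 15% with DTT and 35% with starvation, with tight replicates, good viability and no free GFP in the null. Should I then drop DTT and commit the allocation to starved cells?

A gap between 15% and 35% with tight replicates is unlikely to be noise. Taking a ratio within each lane, in the linear range, removes most loading and exposure error, while TCA limits cleavage during extraction. The clean null ties the fragment to autophagy, good viability argues against dying cells as its source, and two reporters make a quirk of one protein unlikely.

Free GFP, however, appears only after ER reaches the vacuole, the autophagic body is opened, and proteases digest the reporter. My tomography concerns the earlier step of enclosure, so the blot ranks the treatments correctly only if digestion keeps up in both. Nitrogen starvation increases vacuolar proteolytic capacity. DTT crosses membranes and prevents disulfide formation in the ER, where vacuolar proteases such as carboxypeptidase Y must fold. Twelve hours at 10 mM could therefore deplete the very enzymes that generate my signal.

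In that case, ER would reach the vacuole with its reporter intact, and I would count it as never engulfed. If DTT delivered 45% of the reporter but only a third of that was cleaved, I would read 15% and discard the better treatment. Both reporters depend on the same proteases, so they would agree. The null would still be blank, and the cells could remain viable. Even the rise from 3% shows only that some cleavage survives.

I do not know that DTT impairs digestion this much, and starvation may really win. Still, cleavage of a little under half the delivered reporter would erase its lead, which is too plausible to ignore with a single allocation.

I will hold off on dropping DTT and first image the same cultures, including the null, with a vacuolar marker, neutralising vacuolar pH just beforehand so that acidity does not dim GFP. The share of fluorescence inside vacuoles counts delivered reporter whether or not it has been cut. If starvation still leads, it gets the allocation. If DTT leads, the blot was understating delivery, and I will use DTT.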